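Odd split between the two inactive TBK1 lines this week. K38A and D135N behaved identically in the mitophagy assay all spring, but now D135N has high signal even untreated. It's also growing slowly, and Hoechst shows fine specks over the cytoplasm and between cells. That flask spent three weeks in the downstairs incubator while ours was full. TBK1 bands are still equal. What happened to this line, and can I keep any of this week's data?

The D135N line most likely picked up mycoplasma, possibly downstairs. Extranuclear Hoechst specks and slow growth are classic signs, and infection can disturb mitochondria and autophagy without changing TBK1 levels.

Exclude this week's D135N data and any comparisons that depend on them. Results from the other lines are usable if those cultures test negative and their controls behaved normally. The spring data should stand.

1. Quarantine the line and its media today, and tell the downstairs users.
2. Run a mycoplasma PCR on medium left for 48 to 72 hours on dense, antibiotic-free cultures. Include K38A, your controls and anything sharing reagents.
3. If it is positive, discard the culture and opened reagents, then clean the hood, both incubators and their water pans.
4. Thaw D135N frozen before the move, confirm it is negative, and repeat alongside K38A. Treat later freezes as suspect.
5. Without a clean vial, remake the line or treat with Plasmocin at 25 µg/mL for two weeks, retesting after two weeks off the drug.

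If PCR is negative, retest by another method and look for other bacteria in antibiotic-free culture. Debris from dying cells can also give specks, but I would restart from the earlier vial either way.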